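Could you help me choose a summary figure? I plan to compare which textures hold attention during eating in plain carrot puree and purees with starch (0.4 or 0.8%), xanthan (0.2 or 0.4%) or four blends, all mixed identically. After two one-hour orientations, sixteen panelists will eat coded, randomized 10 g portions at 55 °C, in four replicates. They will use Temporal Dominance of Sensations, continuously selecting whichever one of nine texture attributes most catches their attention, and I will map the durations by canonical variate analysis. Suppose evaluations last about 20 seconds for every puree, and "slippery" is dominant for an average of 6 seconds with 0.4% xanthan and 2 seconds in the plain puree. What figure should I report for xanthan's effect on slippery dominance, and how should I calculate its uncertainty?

The quantity of interest is how long slippery holds attention. Selecting one attribute at a time could hide sensations felt together, so a puree might be slippery throughout while thickness wins the selection. That would matter for a claim about intensity or presence, but competition for attention is exactly what this study measures.

The time budget could also distort the comparison, since nine attributes share about 20 seconds. However, slippery occupies only 30% with xanthan and 10% without, far below the ceiling, and equal evaluation lengths mean that xanthan gains no extra opportunity. A selection delay of roughly a second should largely cancel between purees and is small beside the 4-second gap.

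For uncertainty, the 64 evaluations per puree come from only sixteen independent people. Each panelist's four replicates should be averaged for each puree, counting zero whenever slippery was never selected, and plain subtracted from xanthan. This gives sixteen paired differences.

The figure to report is an increase of 4 seconds in slippery dominance with 0.4% xanthan, from 2 to 6 seconds, or about 20 percentage points of evaluation time. Its 95% confidence interval is 4 ± 2.13 × s/√16, where s is the standard deviation of those differences and 2.13 is the t value for 15 degrees of freedom. Purely for illustration, an s of 3 seconds gives 2.4 to 5.6 seconds. If the differences are strongly skewed, bootstrap whole panelists. The canonical variate map can accompany this as an overview.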